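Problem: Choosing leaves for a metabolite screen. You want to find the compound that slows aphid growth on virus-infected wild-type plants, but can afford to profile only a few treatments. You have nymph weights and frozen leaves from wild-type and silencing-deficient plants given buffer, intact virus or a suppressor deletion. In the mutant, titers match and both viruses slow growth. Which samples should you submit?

Action: Hold the samples until you know why growth fell in each treatment. The mutation that levels titers can also turn feeding deterrence into toxicity, so leaves chosen by aphid weight may lead you to chemistry irrelevant to ordinary infection.

1. Repeat all six treatments and confirm titers. Weigh at least 24 day-old nymphs each, before and after five days. Calculate (ln final weight − ln initial weight)/days.
2. Move them to healthy wild-type plants and measure that rate again. Judge recovery against transferred buffer controls from the same genotype.
3. Record 12-hour electrical penetration graphs from about 15 separate adults per treatment. Compare phloem ingestion with controls overall and in each half, since differences can appear late.
4. Score reduced ingestion with recovery as deterrence, and normal or greater ingestion without recovery as probable toxicity. Leave other patterns unclassified.

Submit wild-type leaves carrying intact virus, any treatment sharing their mechanism, and the matching controls. In the mutant, the match may well be the deletion virus. Evidence for such switching is narrow, so let your own assays decide. Afterwards, check whether resistance disappears in plants unable to make your candidate compound.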